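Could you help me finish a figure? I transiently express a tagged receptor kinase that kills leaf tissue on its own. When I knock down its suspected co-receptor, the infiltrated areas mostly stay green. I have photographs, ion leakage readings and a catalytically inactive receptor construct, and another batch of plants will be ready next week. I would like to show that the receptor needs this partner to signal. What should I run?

First find out whether those green areas contain as much receptor as the controls. Removing a partner can deplete a receptor even when disabling its own kinase makes it accumulate. That is known for SOBIR1 after BAK1 silencing, but may not hold for your pair.

Infiltrate with P19, sample at around 40 hours while the tissue is intact, and pull down the receptor from equal total protein. If knockdown weakens the band, your leakage readings cannot distinguish receptor shortage from failed activation.

Build the figure around unsilenced leaves receiving the receptor plus a neutral construct, the normal co-receptor or a dominant-negative version. For BAK1, untagged D416N and C408Y are suitable. Begin with each culture at OD600 0.5 and P19 at 1, then tune the inoculum to equalise receptor levels.

Stain the pulled-down receptor with Pro-Q Diamond followed by Sypro Ruby. Plot the first signal divided by the second as a percentage of the neutral control, with your inactive receptor marking background. Your claim is supported if the variant reduces both this ratio and leakage relative to the normal partner. Finish by testing a ligand-triggered response the same way.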